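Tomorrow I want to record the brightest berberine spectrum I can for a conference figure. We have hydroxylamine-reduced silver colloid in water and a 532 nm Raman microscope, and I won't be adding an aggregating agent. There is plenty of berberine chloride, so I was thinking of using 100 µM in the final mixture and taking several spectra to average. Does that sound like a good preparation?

Aim for about 1 µM instead. On this colloid, berberine's signal peaks there, including at 532 nm, while 10–100 µM gives only a low plateau. Your extra compound would cost you signal. Before settling the dose, measure final concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM, using one colloid batch and reading each immediately after mixing. Compare the area of a resolved band, such as 1242–1308 cm⁻¹, because a monolayer calculation can miss the peak. Make your figure at the concentration that gives the largest area.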